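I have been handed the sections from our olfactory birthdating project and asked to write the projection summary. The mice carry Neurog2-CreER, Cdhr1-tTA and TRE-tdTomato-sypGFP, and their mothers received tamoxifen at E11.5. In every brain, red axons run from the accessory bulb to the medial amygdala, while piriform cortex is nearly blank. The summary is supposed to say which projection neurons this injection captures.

I am tempted to write "accessory neurons only." But an axon appears only if its neuron both recombined and expresses the reporter, and this reporter barely shows main bulb mitral axons. A mixed population would give me these same sections. Agreement between brains is no comfort, since they all carry the same transgene.

So I need to know whether I could have seen mitral axons at all. I will ask for this cross induced at E12.5, when mitral tagging peaks. If piriform cortex is still blank, its blankness at E11.5 tells me nothing.

I also need E11.5 repeated with ROSA26-TRE-mGFP, with the drivers and dose unchanged. Should piriform fibers appear, I will trace them back to labeled mitral cells and rule out processes from local cortical neurons. If they pass, I will count the projection as real and the red reporter as having probably missed it. A Tau-mGFP-nLacZ cross would show me independently, through labeled nuclei, which cells recombine.

For now my summary will read: "Accessory projections were detected with TRE-tdTomato-sypGFP. Other populations may also have been tagged."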